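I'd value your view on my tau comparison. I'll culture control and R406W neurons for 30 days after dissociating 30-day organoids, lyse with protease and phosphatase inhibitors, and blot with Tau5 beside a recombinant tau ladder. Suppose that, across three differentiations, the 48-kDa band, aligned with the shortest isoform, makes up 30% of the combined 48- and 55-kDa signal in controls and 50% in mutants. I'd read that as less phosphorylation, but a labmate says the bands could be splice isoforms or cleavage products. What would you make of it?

Tau mobility depends on both length and phosphorylation, so the question is which forms these particular cells are likely to contain. Neurons about 60 days into differentiation are fetal-like and express overwhelmingly the shortest isoform, 0N3R. Fetal tau is also heavily phosphorylated, which slows it by several apparent kilodaltons. A band aligned with unphosphorylated recombinant 0N3R and another near 55 kDa are therefore what one isoform in different phosphorylation states should produce.

For splicing to explain the result, longer isoforms would have to account for at least 20 percentage points of the control signal and be largely lost in mutants. That is far more than expected at this age, and R406W lies in exon 13, outside the alternatively spliced exons.

Cleavage is somewhat harder to exclude, because a short truncation of phosphorylated tau could land near 48 kDa. However, that fragment would have to make up an extra fifth or so of the combined signal and happen to co-migrate with intact 0N3R. Many tau fragments run lower, and the inhibitors limit cleavage after lysis. Increased cleavage in living mutant neurons could contribute, but is unlikely to account for the shift. Tau5 recognizes a central epitope far from residue 406, so it should detect both genotypes comparably.

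The proposed reading is thus the likeliest one: mutant neurons have a larger share of less-phosphorylated 0N3R tau, rising from 30% to 50% of the two-band signal. This reflects the phosphorylation that affects mobility, and does not identify sites or measure total phosphate. Treating an inhibitor-free aliquot with lambda phosphatase would answer the labmate directly, and should collapse both bands onto the 0N3R marker in both genotypes.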